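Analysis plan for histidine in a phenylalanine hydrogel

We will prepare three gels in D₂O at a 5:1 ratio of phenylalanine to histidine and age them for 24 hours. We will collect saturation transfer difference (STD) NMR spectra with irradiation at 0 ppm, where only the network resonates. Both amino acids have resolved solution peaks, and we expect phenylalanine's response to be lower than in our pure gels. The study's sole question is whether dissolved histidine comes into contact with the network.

The analysis will use histidine's own STD in the standard way. Trouble arises in these gels when a lower phenylalanine response is taken to show displacement or softening, since it also occurs in gels that stiffen or remain unchanged. This study asks only about contact, which the additive's response under selective saturation answers directly.

1. We will acquire spectra at 298 K, using saturation times of 0.25, 0.5, 1, 2, 4 and 6 seconds. Scans irradiated at 0 ppm will be interleaved with reference scans irradiated at 40 ppm. All three gels will be recorded with the same acquisition settings.

2. We will process each pair of spectra with identical phasing, line broadening and baseline correction. Resolved histidine peaks will be integrated over the same limits in both, giving the reference intensity I₀ and the saturated intensity Isat.

3. For each peak and saturation time, we will calculate STD = (I₀ − Isat)/I₀. Noise will be estimated from an empty region of the difference spectrum.

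4. Where a difference signal stands clear of the noise, we will fit STD(t) = STDmax[1 − exp(−kt)]. Here t is the saturation time, STDmax is the plateau and k is the build-up rate constant. We will summarise each curve by its initial slope, STDmax × k, which limits bias from relaxation and rebinding.

5. We will tabulate the slopes for each gel with their mean and spread, and show a reference spectrum, its difference spectrum and the build-up curves.

If histidine gives no difference signal, we will report that no contact was detected, consistent with its remaining free in solution. If it gives a reproducible signal that builds with saturation time, we will conclude that histidine contacts the network.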